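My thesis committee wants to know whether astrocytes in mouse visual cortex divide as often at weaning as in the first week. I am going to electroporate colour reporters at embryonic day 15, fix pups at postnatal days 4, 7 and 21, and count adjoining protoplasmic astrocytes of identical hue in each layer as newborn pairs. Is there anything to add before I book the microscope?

Add EdU, injected 24 or 48 hours before fixation, or a Ki67 stain. Adjoining sisters make up roughly a fifth of labelled protoplasmic astrocytes at all your ages, even though proliferation falls. Calling them newborn would overstate division at weaning and blur its bias towards upper layers. They may well be sisters that stalled, though some might be single cells containing two nuclei. Answer your committee with the marker-positive fraction of labelled astrocytes, by age and layer. List the pairs separately, with your distance cutoff, as spatial arrangement.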